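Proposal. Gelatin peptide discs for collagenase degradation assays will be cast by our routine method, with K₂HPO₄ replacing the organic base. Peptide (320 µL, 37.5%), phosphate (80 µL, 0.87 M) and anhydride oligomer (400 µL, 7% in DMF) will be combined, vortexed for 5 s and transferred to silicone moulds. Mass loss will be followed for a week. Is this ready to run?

Review. An ingredient has changed while the mixing step has been inherited. Simultaneous addition is safe only if everything becomes uniform before setting gets under way; otherwise a passing irregularity becomes a permanent flaw.

Unlike the organic base, concentrated phosphate gives a white precipitate with the peptide, probably by salting out. Your oligomer will begin linking that uneven mixture and produce weak discs, whose breakup you might credit to the enzyme.

Please revise the order, since the precipitate redissolves when mixed. Specify that the 80 µL of phosphate and 320 µL of peptide are mixed thoroughly for at least 30 s, and until completely clear. Keep the full phosphate dose despite the initial cloudiness. The 400 µL of oligomer should go in last, followed by the 5 s vortex and prompt moulding.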